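Dear Asha,

"No better than bare steel" is easily misread as meaning that an antiviral coating does nothing. Over a long wet exposure, steel can itself deplete recoverable virus. It takes an inert plastic surface to reveal that both are active.

Molecular biologists can be caught by a "neutral" RNA insert containing an unnoticed signal that suppresses splicing. Real suppressors look ordinary beside it, until several unrelated inserts supply the baseline. Each reference is doing some of the work under test.

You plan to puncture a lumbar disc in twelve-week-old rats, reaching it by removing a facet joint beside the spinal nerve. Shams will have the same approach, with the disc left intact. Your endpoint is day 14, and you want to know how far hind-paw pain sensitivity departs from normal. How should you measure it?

Your reference involves enough injury to shift the outcome itself. The approach corresponds to the steel or the insert, and any sensitivity that it causes would make the departure look too small. Unlike an insert, it can't be swapped out, since you need it to isolate the puncture.

After a related sham, spinal nerve exposure with transverse process removal, rats can show normal thresholds and weight bearing at two weeks while remaining hyperalgesic on that side. Laboratories report differing results, so for your operation this is a possibility to check.

Keep the shams and add age-matched naive rats. Preoperatively and on day 14, apply ascending filaments to 100 g, five times each, rating reactions from 0 for none to 4 for licking or biting. Calculate the area under the curve from each paw's preoperative threshold upward. Compare its change in shams with that in naive rats before treating any operated animal as normal.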